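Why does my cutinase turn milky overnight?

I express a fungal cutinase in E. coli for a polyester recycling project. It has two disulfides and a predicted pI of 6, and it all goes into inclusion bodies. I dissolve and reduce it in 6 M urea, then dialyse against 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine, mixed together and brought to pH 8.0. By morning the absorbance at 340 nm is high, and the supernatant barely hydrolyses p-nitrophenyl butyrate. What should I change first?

**Best answer**

Milky bags arise when urea leaves and partly folded chains stick together before they can finish folding. Your way of making the buffer may encourage this. L-arginine free base takes 20 mM phosphate from pH 8 to around 10–10.5, and that alkalinity can be part of the protection, probably through greater charge repulsion and faster disulfide exchange. Bringing the mixture to 8.0 removes it.

So change the order of preparation first, and test the effect on a small scale.

1. Set the phosphate and NaCl to pH 8.0. **Only then add 8.71 g/L arginine free base, and leave the pH where it lands.** Measure it cold. The hydrochloride will not give this rise.
2. Take two portions down to pH 9 and pH 8 with HCl. If you can spare protein, include arginine-free carbonate at the untitrated pH to see what alkalinity does alone.
3. Stir the reduced cutinase on ice. Slowly double its volume three times, with buffer containing 2 M, 1 M and 1 M urea. Add half the resulting volume of urea-free buffer with 0.2 M arginine, ending at no more than 0.5 mg/mL protein.
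4. Give each condition one small bag and its own cold bath. Dialyse for about 16 hours, then for 6–12 hours in fresh buffer.
5. Read turbidity, spin, measure soluble protein and assay everything at one pH. Look for oligomers on a non-reducing gel. Scale up whichever gives the most total activity, since dissolved cutinase may still be misfolded.
6. Try your storage buffer on an aliquot before moving the rest.

The evidence for this is thin, and plenty of proteins refold at pH 8, so do run the comparison. Use fresh urea and keep the alkaline stage cold and short to limit chemical damage. Test glutathione separately, and skip this approach for anything alkali-sensitive or with a pI near 10.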